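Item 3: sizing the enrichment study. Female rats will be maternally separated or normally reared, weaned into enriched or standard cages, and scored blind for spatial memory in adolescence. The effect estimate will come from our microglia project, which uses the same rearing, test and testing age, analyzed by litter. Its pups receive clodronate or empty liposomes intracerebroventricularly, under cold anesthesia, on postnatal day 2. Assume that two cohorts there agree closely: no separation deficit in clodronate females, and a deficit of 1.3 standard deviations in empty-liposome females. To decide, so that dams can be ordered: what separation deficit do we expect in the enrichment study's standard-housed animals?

The figure of 1.3 standard deviations has a lot in its favor. Rearing, sex, test and age all match, analysis by litter removes the worry about treating siblings as independent, and two agreeing cohorts make a fluke less likely. The clodronate females are clearly the wrong reference, since their microglia were depleted, which leaves the empty-liposome females as the apparent equivalent of standard-housed animals.

But I have to consider what those females went through. On postnatal day 2 they were chilled to anesthesia, had a needle passed into the brain, and received particles that microglia engulf. The enrichment animals will experience none of this. Empty liposomes are the proper control for clodronate, but the deficit in that arm is the effect of separation in pups that also had an early brain insult.

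Would the procedure cancel out, given that the normally reared comparison pups were injected too? Only if its effect simply adds to that of separation. Early injury or inflammation can prime microglia to respond more strongly to stress, so separation might impair memory substantially in injected females and barely at all in intact ones. The clodronate result cannot distinguish these possibilities, because removing microglia would abolish the deficit either way. Indeed, it suggests that the deficit depends on the very cells the procedure is likely to disturb. Replication does not help, since both cohorts share that procedure.

This interaction is a risk, and the intact deficit could still be large. However, no group described measures it, and arbitrarily halving 1.3 would offer no protection if there is nothing for enrichment to rescue.

I would therefore treat the expected deficit as unknown, possibly near zero, and order dams first for a comparison of uninjected, standard-housed females, separated or normally reared, with enough litters to detect the smallest deficit worth rescuing. If such a deficit appears, I would size the separation-by-housing interaction from a conservative version of that estimate. If it does not, I would rework the separation model before ordering for enrichment.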